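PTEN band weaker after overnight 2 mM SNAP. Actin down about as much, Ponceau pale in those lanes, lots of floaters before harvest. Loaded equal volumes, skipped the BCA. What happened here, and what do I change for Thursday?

Most likely the SNAP killed or detached a good share of your cells, so equal volumes contained less protein. The floaters, pale Ponceau and matching fall in actin all agree, and this blot gives no evidence of a specific loss of PTEN.

For Thursday, try 0, 0.1, 0.25 and 0.5 mM SNAP for about four hours, plus overnight if you need that time point. Make it fresh, protect it from light and match the vehicle across wells. Include a well with the vehicle amount you used last time, since 2 mM from a 100 mM stock means 2% DMSO, which can be toxic itself.

Check a parallel well with trypan blue, counting the floaters too, and use conditions with about 90% viability or better. Rinse off dead cells, lyse, run the BCA and load 20 µg per lane, normalizing PTEN to total protein. If even the low doses are toxic, shorten the exposure to an hour.

If you have lysate left, you can BCA it and rerun it now, though any remaining PTEN drop could simply reflect dying cells.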